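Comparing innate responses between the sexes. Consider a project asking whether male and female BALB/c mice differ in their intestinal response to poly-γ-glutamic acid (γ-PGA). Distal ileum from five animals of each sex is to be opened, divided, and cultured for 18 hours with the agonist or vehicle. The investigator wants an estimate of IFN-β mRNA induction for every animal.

Most people would begin by moving each explant into lysis buffer and aspirating the spent medium. This can make both sexes appear unresponsive. Cultured ileum can shed villi, and it is in these that IFN-β mRNA is elevated after 18 hours with γ-PGA. The responsive cells are probably carried away within them. The residual wall shows no clear induction, and neither do the Peyer's patches, despite their many TLR4-positive cells. Receptor staining is thus no guide to what should be kept.

Preparation begins at dissection. Cut 1-cm segments and classify each as patch-bearing or patch-free. Villi from both kinds respond, but those from patch-bearing segments respond more strongly, so an uneven allocation could resemble a sex difference. Within each animal, assign segments of the same kind to agonist and vehicle.

The essential step is to retain the medium at harvest. Wash the explant and its well gently with cold PBS and add the washes to that medium. Centrifugation at 500 × g for 5 minutes at 4 °C may suffice to sediment the villi. Verify their recovery by microscopy and lyse the pellet immediately. Homogenize the explant in a second tube, and purify RNA from each.

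Before interpreting expression, compare the amount and integrity of pellet RNA among the groups, as treatment might alter shedding or survival. Then measure IFN-β and a reference transcript, keeping fractions and segment types apart in the calculation:

ΔCq = Cq(IFN-β) − Cq(reference)

Fold change = 2^−(γ-PGA ΔCq − vehicle ΔCq)

If the project expands to other genes, agonists or gut regions, continue saving the shed material, which costs one spin and one extraction. Omit it only after examining both fractions at about 4 hours and at the usual endpoint, and only for a time when the segment reveals the response equally well.

For the present project, assay both fractions and base the comparison of sexes on villus induction within each segment type.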